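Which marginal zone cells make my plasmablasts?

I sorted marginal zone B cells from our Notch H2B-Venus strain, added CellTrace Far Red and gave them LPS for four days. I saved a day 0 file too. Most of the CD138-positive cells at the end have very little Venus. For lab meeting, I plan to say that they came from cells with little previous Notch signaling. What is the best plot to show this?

That statement could label strongly signaled founders as unsignaled. Around half of marginal zone cells are dim from the outset while expressing plenty of Hes1, and those look the most prepared to differentiate. Venus-low cells also become more frequent with CD138 at a fixed division number, so you cannot just undo the halvings.

Show three plots. Start with the day 0 histogram, gated at the valley, giving the percentage dim and the bright peak's median. Follow with Venus against CellTrace. Most importantly, take one CellTrace peak and plot the percentage Venus-low across CD138 bins. Expect a rise, though the supporting evidence is correlative and limited to one strain.

Next time, sort bright and dim founders, check Hes1 or Dtx1 in both, and grow them separately. Those transcripts have other inputs, so treat them as supporting evidence. Subtract background and compare generation n with its starting signal divided by 2^n, stopping when the prediction reaches background. Falling short suggests extra loss, while exceeding it suggests fresh synthesis.

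For now, call your plasmablasts "reporter-low."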